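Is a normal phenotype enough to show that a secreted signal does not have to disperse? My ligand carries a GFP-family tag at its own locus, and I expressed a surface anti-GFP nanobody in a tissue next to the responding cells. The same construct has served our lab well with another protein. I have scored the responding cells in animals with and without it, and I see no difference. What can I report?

A nanobody trap can capture one ligand and miss another, even when both carry compatible tags. Your scores therefore say nothing about dispersal until you show that ligand was removed.

Image the trapping tissue near the source, correct for autofluorescence, and look for ligand that appears only when the trap is present. If there is none, try expressing the receptor isoform that binds your ligand in nearby tissue that normally accumulates none. Include a separately translated membrane marker. This works for worm EGL-17 with EGL-15(5A) in body wall muscle, but other pairs need their own validation.

Repeat the capture check, then quantify ligand inside target cell outlines. Compare only normally positioned cells at matched stages, because distance from the source changes uptake. Expect partial depletion and an incomplete phenotype. With EGL-17, roughly half the targets still arrive correctly.

Inspect the sink tissue too, as the receptor might signal there. A bystander cannot intercept ligand delivered only through contacts. To abolish dispersal outright, tether the ligand to the membrane by editing its locus.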